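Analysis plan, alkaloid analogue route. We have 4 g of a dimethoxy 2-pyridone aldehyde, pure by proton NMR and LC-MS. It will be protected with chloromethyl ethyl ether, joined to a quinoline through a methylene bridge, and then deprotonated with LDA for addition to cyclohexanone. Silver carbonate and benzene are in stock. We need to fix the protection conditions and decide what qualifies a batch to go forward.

We will use diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents, a volatile carcinogen) in dry DMF, expecting roughly four parts O-ether to one part N-isomer. Although silver usually directs alkylation to oxygen, with this reagent it can give only N-alkylation, which less polar solvents also favour. The evidence is narrow, so we will check a small portion first. Only material with its acetal methylene carbon near 91 ppm, rather than 71–78 ppm, will advance. The N-isomer can develop the normal anion colour with LDA yet give no ketone adduct.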